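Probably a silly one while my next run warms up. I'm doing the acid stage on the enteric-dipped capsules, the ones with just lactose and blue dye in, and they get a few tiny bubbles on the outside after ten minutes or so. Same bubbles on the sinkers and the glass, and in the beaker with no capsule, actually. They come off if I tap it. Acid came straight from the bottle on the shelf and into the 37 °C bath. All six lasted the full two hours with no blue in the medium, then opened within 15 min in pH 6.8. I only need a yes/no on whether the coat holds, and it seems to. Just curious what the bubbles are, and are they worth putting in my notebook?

They're dissolved air. Acid at room temperature holds more than it can at 37 °C, so the excess comes out on any handy surface as it warms, which is why the beaker with no capsule has them too. And yes, your coat holds: six out of six with no dye release in two hours, then prompt opening in buffer.

One line in the notebook is plenty, such as "Medium not degassed; small bubbles on all surfaces, including blank, dislodged by tapping."

There's nothing to repeat or change for this test. If you later measure release rates, degas first by warming the medium to about 41 °C and vacuum filtering, since clinging bubbles can alter wetting and make capsules float.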